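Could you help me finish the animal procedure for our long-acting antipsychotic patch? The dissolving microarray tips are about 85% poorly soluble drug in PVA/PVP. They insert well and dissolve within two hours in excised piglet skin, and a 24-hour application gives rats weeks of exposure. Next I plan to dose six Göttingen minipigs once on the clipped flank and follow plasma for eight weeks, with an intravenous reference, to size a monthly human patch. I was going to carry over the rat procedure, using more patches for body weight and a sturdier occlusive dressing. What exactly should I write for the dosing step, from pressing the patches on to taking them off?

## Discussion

What has to happen before a patch comes off? The tips must enter the skin, take up water and separate from the backing. These tips are mostly poorly soluble drug, with little polymer to draw water in. Their release therefore depends heavily on how wet their surroundings are.

Does the piglet test settle that? I doubt it. Piglet skin is thin, and excised skin is usually kept moist. Rat skin is thin too. A minipig flank has a thicker, tougher surface, so more of each tip may sit in relatively dry tissue. Will occlusion compensate? It helps, but pigs have essentially no eccrine sweating on the flank. I see a real risk that tips remain attached at 24 hours and leave with the patch.

Would the plasma data reveal this? The intravenous reference would show low bioavailability without explaining it. The human patch could then be badly oversized. Extra patches would not improve the fraction delivered. Rubbing worries me less, given the sturdier dressing.

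I cannot say failure is certain, but I would not carry over 24 hours untested. My first precaution is a pilot on a separate live minipig, using drug-loaded patches because polymer placebos would dissolve too easily. Remove them at 24, 48 and 72 hours. My second is to measure undelivered drug in both the pilot and the main study.

I would write: "Press each patch onto clipped, intact flank skin for 30 seconds at the applicator force verified in the pilot. Cover with the occlusive dressing. Leave for the shortest pilot interval at which tips had detached and drug delivery had plateaued. Lift one patch and confirm tip loss under magnification before removing the rest. If tips remain, extend wear within approved limits and record the time. Assay used patches, dressings and skin swabs to calculate delivered dose."

If tips persist at 72 hours in the pilot, I would fix their detachment before dosing the six.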